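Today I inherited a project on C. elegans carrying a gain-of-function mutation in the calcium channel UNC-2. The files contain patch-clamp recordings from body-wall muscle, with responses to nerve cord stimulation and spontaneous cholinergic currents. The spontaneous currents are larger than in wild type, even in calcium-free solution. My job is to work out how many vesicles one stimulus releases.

I cannot assume those spontaneous currents are single vesicles. Hyperexcitable terminals may release several together even without external calcium, which would make the usual ratio too low. I will instead titrate calcium down for each strain until about 80% of suprathreshold stimuli fail, gather around 100 successes, and take the first evoked amplitude peak as quantal size. Dividing the normal evoked current by that gives my count. The reasoning comes from indirect evidence in flies, so I will check that the peak holds still when calcium drops further.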